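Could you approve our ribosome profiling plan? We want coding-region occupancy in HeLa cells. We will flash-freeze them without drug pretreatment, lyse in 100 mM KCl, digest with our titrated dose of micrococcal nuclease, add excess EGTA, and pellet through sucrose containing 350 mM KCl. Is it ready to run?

Most people would ask about cycloheximide artefacts, but your cells get no pretreatment.

What caught my eye was the concentrated salt, since a supporting ingredient in great excess can hold back an enzyme. With this nuclease, digestion at 350 mM can leave more 3′UTR footprints than at 100 mM, probably because slower cutting spares these easily digested fragments. Laboratories disagree on this, so anyone digesting in high salt should compare both concentrations.

However, salt can only slow an enzyme that is still working. Yours needs calcium, which the EGTA takes away before the sample meets the cushion. The salt that counts as part of your digestion conditions is therefore 100 mM. Digest at your titrated dose, stop the reaction and pellet as planned.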